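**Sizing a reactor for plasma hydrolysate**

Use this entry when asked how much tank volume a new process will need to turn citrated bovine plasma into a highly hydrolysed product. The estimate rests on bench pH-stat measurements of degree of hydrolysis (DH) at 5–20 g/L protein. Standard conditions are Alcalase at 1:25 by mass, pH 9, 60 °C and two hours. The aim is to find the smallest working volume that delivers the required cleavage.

1. **Settle the feed.** If production must take untreated plasma, test that, because dialysed material would overpredict its DH. Otherwise, continue below.
2. **Dialyse before diluting.** Use distilled water and a 14 kDa cellulose membrane, with water changes until conductivity is below 1 µS/cm. Skipping this costs about half the DH at 20 g/L and still about a third at 5 g/L. An untreated series thus points to a large, dilute tank that nevertheless underperforms.
3. **Repeat the protein assay.** Dialysis can alter concentration, so base all dilutions and the 1:25 dose on the new result.
4. **Digest the series.** Anticipate DH approaching 20% at each loading, which removes the apparent penalty for working at higher concentration.
5. **Check any peptide size requirement.** Dilute reactions still yield proportionally more small peptides, despite equal DH.
6. **Calculate the volume.** Divide protein per batch by the highest tested loading that meets the specification. One kilogram at 20 g/L needs 50 L. Specify that working volume, with dialysis upstream.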